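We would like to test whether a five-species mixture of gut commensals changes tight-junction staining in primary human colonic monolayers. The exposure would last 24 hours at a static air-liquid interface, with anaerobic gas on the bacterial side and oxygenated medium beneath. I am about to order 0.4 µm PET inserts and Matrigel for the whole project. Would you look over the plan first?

Hold the bulk order. Under those conditions, colonic sheets on 0.4 µm PET largely die or detach within a day with even Lactobacillus rhamnosus GG, despite looking healthy in air. An anchored, dried collagen I film on 8 µm PET, beneath the Matrigel, keeps them intact. That benefit isn't established for mixed communities, so carry both supports through anaerobic culture and 24 hours with your mixture. Compare live-cell coverage across whole membranes, because counting dead cells among those attached misses the losses. Buy whichever support preserves the living sheet.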